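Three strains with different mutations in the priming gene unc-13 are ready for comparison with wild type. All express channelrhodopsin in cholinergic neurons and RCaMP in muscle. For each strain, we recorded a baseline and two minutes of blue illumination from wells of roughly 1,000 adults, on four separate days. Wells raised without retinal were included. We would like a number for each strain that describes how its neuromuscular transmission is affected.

Ranking strains by peak ΔF/F₀ is the standard choice, but a priming mutant with almost no evoked current can peak as high as wild type.

Consider a rough model, ΔF(t) = g × r(t), where r is release and g is muscle gain. Weak release is probably offset by higher gain, so their product at the peak says little about r. Nor must compensation push the peak above normal. Under prolonged drive, however, the mutant presumably runs short of usable vesicles sooner. If g stays roughly constant during a recording, dividing by the peak cancels it:

N(t) = ΔF(t)/ΔF(peak) ≈ r(t)/r(peak).

So subtract the blue-light offset, check that the retinal-free wells are flat, and compute N for every well. Plot mutant minus wild type, looking for negative values beyond about 20–25 seconds. Score each strain by mean N over 90–120 seconds, with lower scores indicating more fatigue.

That score is untested, so tune the window on pilot controls, fix it, and check it on new ones. Inspect peak height and timing too, since weak or late responses can look sustained.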